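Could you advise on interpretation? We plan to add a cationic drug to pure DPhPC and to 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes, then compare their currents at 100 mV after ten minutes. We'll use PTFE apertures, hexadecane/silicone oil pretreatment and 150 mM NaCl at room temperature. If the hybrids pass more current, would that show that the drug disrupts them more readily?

You are putting two compositions through a procedure that may suit only one. Whenever that happens, a poor fit to the conditions can pass for a property of the sample. The repair enzyme APE1 offers an example: DNA damage carrying a peptide looks uncuttable in the standard buffer, yet is cut at low magnesium and mildly acidic pH, for unknown reasons.

Your counterpart to that buffer is the aperture oil. It could raise the hybrid's current before any drug arrives, making the drug seem selective.

Such hybrids are reported, though only qualitatively, to leak with hexadecane/silicone oil and seal with hexadecane alone. DPhPC seals with both, so a quiet lipid control wouldn't clear the oil.

Start with silicone-free chambers and films, and give both groups 4% v/v hexadecane in pentane, drying for two minutes. Aim for drug-free conductance below 0.1 nS, with a capacitance that excludes an oil plug. Then compare each membrane's increase over its own baseline.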